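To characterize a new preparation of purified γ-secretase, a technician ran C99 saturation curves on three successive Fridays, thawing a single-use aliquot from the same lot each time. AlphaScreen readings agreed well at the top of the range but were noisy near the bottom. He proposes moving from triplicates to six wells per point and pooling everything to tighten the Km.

Extra wells could simply make a biased estimate more precise. A steady top with an unsteady bottom fits an artifact of frozen C99, which even single-use aliquots can develop. He should instead purify substrate on each assay day and add it without delay. He should also run a dilution series on the weakest reactions, verifying that measured Aβ falls in proportion, because a straight synthetic calibration line cannot exclude the suspected aggregation. Only runs that pass belong in the fit. Support for the storage effect is qualitative, and no safe freezer period is established.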